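A hasty reader, seeing a protein enter mitochondria poorly after precipitation and unfolding in urea, would blame its targeting signal. Yet this treatment can handicap proteins with strong signals, probably by removing helpers picked up from the cell extract in which they were made.

The bacterial complex formate hydrogenlyase invites a similar mistake. Purified without oxygen, under a little hydrogen, it retains excellent hydrogenase activity but almost none of its loose subunit FdhF. Hydrogen possibly weakens the contact. The chemistry differs, but in each case the sample reaching the assay may lack a partner that it once had.

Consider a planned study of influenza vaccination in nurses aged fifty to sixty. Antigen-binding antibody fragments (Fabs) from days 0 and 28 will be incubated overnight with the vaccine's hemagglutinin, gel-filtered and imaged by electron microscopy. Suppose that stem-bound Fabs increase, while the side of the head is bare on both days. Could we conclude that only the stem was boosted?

The conclusion rests on an absence recorded after purification, which favours sturdy associations over fragile ones. The stem Fabs, like the hydrogenase activity, vouch only for what survived. The counterpart of FdhF would be a head antibody raised against a strain from the nurses' youth. Many simultaneous weak contacts let the vaccine activate its memory B cell, but a lone Fab has one contact and probably lets go on the column. A boosted site would then be scored as silent.

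The head site is therefore undetected, which does not establish absence. Recalled Fabs that bind the vaccine protein too weakly to be seen can show up on an older strain. Express hemagglutinins from the nurses' childhood and early adulthood, and map both days separately on these and the vaccine protein. Count a site as boosted if it appears or increases on any antigen, relative to day 0 on that same antigen.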